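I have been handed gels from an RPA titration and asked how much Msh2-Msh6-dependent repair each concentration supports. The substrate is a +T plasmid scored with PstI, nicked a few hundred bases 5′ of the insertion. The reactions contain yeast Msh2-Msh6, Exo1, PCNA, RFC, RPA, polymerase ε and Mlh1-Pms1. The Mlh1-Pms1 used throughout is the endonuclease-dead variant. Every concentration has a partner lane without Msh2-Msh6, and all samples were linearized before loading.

Rejecting these gels for lacking a polymerase-free lane would discard usable data. I would need that lane if Mlh1-Pms1 could incise near the insertion, because PstI nicks the insertion-free strand and the two breaks together mimic repair. But this Mlh1-Pms1 cannot cut, and the original nick is distant. Nor is there any polymerase δ whose strand displacement could rise in the partner lanes.

I will quantify normally, taking 100 × fragments / (fragments + full-length linear DNA), subtracting the partner lane and plotting the remainder against RPA concentration.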